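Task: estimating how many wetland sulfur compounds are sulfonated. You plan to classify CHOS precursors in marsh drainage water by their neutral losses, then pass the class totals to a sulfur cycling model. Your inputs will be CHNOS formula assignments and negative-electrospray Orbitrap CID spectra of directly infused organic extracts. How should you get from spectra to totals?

Your totals depend on CHOS formulas assigned without considering P, Cl or F. Some such precursors match losses containing those elements, which formula-based filtering conceals. The evidence is meagre, and mixed peaks, mistaken formulas or random matches are all possible explanations. Before classifying, match precursor-minus-product masses to a broad list covering these elements, and compare the hits with each formula. Treat sparse hits as inconclusive. Give the model repeatedly contradicted formulas flagged as uncertain, and withhold any claim of another element until it has independent confirmation.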